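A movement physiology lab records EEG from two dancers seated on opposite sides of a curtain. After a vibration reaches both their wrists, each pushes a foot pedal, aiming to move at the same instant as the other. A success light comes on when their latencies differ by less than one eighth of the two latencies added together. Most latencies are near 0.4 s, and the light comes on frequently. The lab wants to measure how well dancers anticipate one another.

**1. Does frequent success demonstrate anticipation?**

No. At 0.4 s, the allowed gap is 100 ms, and two people independently reacting at full speed will often fall within it. The shared vibration can align their feet without either dancer considering the other.

**2. How should the lab change the task?**

It should shrink the allowance gradually for quick movements. For each latency t in seconds, use A = (exp(t) − 1)/2.5 below 1.6 s and A = t otherwise. Light the lamp when |t1 − t2| < (A1 + A2)/8. The left side stays raw, since compressing it would undo the penalty. Give dancers time to plan and respond, and explain that moving quickly makes success harder. They should learn neither the equation nor the 1.6 s boundary.

**3. How can the lab tell whether this helped?**

Experience elsewhere is mixed, so it should ask some pilot pairs to race and others to coordinate. If racers do equally well, the fast allowances need further tightening. Real partners should also beat artificial pairs assembled from separate sessions, and raw gaps should be inspected because slow movements still receive generous allowances.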